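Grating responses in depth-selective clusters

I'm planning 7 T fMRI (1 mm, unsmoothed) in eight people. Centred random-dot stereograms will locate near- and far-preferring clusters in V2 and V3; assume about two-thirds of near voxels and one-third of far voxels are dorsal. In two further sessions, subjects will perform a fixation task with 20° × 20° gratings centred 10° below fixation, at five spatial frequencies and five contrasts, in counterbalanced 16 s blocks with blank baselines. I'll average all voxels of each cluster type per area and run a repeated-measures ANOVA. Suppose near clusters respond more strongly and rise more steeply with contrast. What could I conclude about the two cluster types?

The centred stereograms select voxels representing both the upper and lower visual field. The grating does something different: being 20° tall and centred 10° below fixation, it extends from the horizontal meridian downwards. Besides delivering contrast, it therefore selects dorsal V2 and V3, leaving ventral cortex largely unstimulated. The fixation task keeps this division in place, and the blank baseline does not remove it, since ventral voxels will show little response or some suppression.

Averaging then converts location into amplitude. If every stimulated voxel has the same response R, near clusters average about two-thirds of R and far clusters about one-third. This roughly twofold difference applies at every contrast, so it also doubles the slope. Negative BOLD responses in ventral cortex could enlarge it. The artefact is thus large enough to produce both findings with no difference in tuning.

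Leaving the data unsmoothed preserves the clusters but does nothing about their distribution, and counterbalancing deals only with order. Because the imbalance recurs across participants, the ANOVA could report a convincing cluster effect and cluster-by-contrast interaction.

No intrinsic difference in responsiveness or contrast sensitivity could be concluded. The likeliest reading is that more near voxels were stimulated. The comparison should be restricted to dorsal voxels within the grating's independently mapped footprint, matched for eccentricity, or repeated with centred gratings and separate dorsal and ventral analyses. If the artefact is responsible, the near advantage will largely vanish under matching and reverse in pooled data with an upper-field grating.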